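Scanning ion-conductance microscopy is meant to measure height with a hovering pipette. I read that the pipette sits closer to strongly charged surfaces, so a weakly charged layer on one looks too thick. Steps between identically charged surfaces escape this.

The ALPS index in MRI is meant to capture water movement alongside brain vessels. Nerve fibres crossing in the same direction inflate it, even where the usual maps look clean. Each number carries a contribution nobody asked for.

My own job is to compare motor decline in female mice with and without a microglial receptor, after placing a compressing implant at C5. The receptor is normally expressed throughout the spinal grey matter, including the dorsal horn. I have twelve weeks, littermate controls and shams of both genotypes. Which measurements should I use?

My deletion could change more than one thing that a movement score records, and whichever group has more of the unwanted contribution will look more impaired. Pain would be my surface charge or crossing fibres: on a walkway, the more sensitive genotype could seem weaker while actually being better preserved.

Short, wide steps may be guarding, and I cannot mask that out like a voxel. So alongside gait I will count withdrawals to ten touches per paw with a 0.4 g filament and average three tail flick latencies, at baseline and fortnightly. Motor ranking, against matched shams, will come from swimming, which unloads the paws, and rotarod. Both wait until the endpoint, rotarod because training might rehabilitate the mice.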